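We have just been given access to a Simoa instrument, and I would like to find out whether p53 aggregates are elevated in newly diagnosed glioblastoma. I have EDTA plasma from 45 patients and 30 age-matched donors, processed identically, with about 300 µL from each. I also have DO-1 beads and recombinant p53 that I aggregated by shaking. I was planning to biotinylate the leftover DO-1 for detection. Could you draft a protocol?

Normal p53 forms dimers and tetramers, so it can carry several DO-1 epitopes without being aggregated. That is probably why DO-1 detection on DO-1 beads makes donors look much like patients. Keep your beads, but order biotinylated PAb240, which binds only where unfolding has uncovered its epitope.

Your most important experiment is to try both detectors on at least ten patients and ten donors. Pick the one that distinguishes them and puts donors close to the blank. Expect that to be PAb240, at a fraction of the signal. Your shaken protein will probably look better with DO-1, so do not let it decide.

For each well, sonicate 20 µL plasma for five minutes in an ice-water bath, then add 80 µL diluent. Incubate with beads at 30°C for 30 minutes, with 0.3 µg/mL detector for ten minutes, and with 150 pM streptavidin-β-galactosidase for another ten, washing after each. Refine the concentrations using signal-to-blank ratio and dynamic range.

The shaken material is too variable for a standard, so use it as a positive control. For calibration, attach the two PEG-spaced epitope peptides in equal amounts to 15 nm carboxylated silica particles using EDC and sulfo-NHS. Read samples as particle equivalents from a four-parameter logistic fit weighted by 1/y². Your detection limit is the concentration corresponding to 2.5 standard deviations above the mean blank.

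Next, run the full set. See whether the difference holds after dividing by total protein, and investigate extreme values for anti-mouse antibody interference. Unfolded single chains can contribute signal, so use the same pair for pull-down and super-resolution imaging, looking for clusters larger than those from denatured monomer.

Support for this assay is still limited to a single centre, and any cutoff needs testing in a separate cohort. Other brain tumours can also raise the reading, and it does not indicate whether TP53 is mutated.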